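A malaria researcher would naturally assume that engineered parasites are normal until she withdraws the drug that keeps a transport protein switched on. Yet their transport can already be poor, possibly because the drug never fully restores expression. Withdrawal then changes little, and the protein seems unimportant.

Pharmacologists meet something similar when they inject rats with vancomycin as a gut-sparing control for swallowing it. Repeated injections also lower metabolites linked to gut bacteria, perhaps because some drug enters through bile. In both cases, the reference has already travelled part of the way toward the treatment.

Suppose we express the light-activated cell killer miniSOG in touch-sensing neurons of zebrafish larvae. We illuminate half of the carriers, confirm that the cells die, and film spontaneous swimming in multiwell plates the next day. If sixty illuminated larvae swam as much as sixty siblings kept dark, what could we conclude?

We could say only that illumination added little. The dark fish, like the parasites still on their drug, are engineered animals whose normality is untested. If they already swim less, we might declare the neurons irrelevant by comparing two impaired groups.

In the worm C. elegans, miniSOG in touch neurons can hamper crawling even in darkness. The cause is unknown and laboratories report mixed results, so for fish this remains a suspicion. The worm check compares dark carriers with transgene-free hermaphrodites, undisturbed on food, where losing touch sensation shows clearly.

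For fish, film carriers and noncarrier siblings, each lit and unlit, under conditions shown to detect reduced swimming. If dark carriers are sluggish, the null settles nothing, and the next step is an independent or lower-expression line.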